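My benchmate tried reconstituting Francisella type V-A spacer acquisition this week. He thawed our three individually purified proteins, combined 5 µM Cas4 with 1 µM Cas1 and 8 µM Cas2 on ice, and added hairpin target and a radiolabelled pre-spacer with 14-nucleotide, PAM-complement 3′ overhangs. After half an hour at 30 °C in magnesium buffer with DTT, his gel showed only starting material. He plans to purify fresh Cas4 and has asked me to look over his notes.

He should change the order of addition before remaking anything. His blank gel is what healthy proteins would be expected to give, since Cas1 at this concentration can shut down Francisella Cas4 even when the PAM complement is present. The overhangs then stay too long for integration. Premixing is a type I habit that transfers poorly here.

For the repeat, he should incubate roughly 10 nM pre-spacer with 5 µM Cas4 by itself at 18 °C for 30 minutes, adjusting dose and time until trimmed DNA persists. Cas1, Cas2 and 150 nM hairpin should follow for 30 minutes at 30 °C. If he needs a single incubation, he should co-express and co-purify all three.

The evidence is qualitative, so he should keep his original mixture and a no-Cas4 tube for comparison. Testing cleavage with and without Cas1 will settle whether Cas4 is dead, a catalytic mutant will expose contamination, and pre-trimmed DNA will check the integrase. Switching to manganese or 37 °C is an untested remedy. Any products need junction sequencing before he claims correct processing.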